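Dear student,

A test that recognises one version of its target can be blind to another, and its silence is easily misread.

Influenza typing primers developed mainly for bird viruses can give nothing from pig samples in which another viral gene amplifies well. The primers probably fit the pig lineages badly, so even abundant material doesn't guarantee a result.

Antibodies can likewise detect a free subunit of HIV's envelope protein while overlooking that subunit within its precursor. The reason is unknown, but the probable precursor band ends up being taken for something else. In neither case is the target actually missing, and that bears on your choice.

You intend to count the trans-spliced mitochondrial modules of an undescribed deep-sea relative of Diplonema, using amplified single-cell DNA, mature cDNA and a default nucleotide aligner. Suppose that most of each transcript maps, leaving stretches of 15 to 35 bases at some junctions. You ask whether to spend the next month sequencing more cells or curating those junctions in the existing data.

Your aligner needs a close match, much as primers do, and more DNA won't help if the RNA has been changed. The overlooked sequence would then, like the precursor band, receive a new identity, and your module count would be too high. In studied diplonemids, dense A-to-I and C-to-U editing often truncates alignments at module ends, producing apparent mini-modules. Your organism is untested, and single-cell assemblies do have holes, so each gap needs checking.

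Curate first. Extend both neighbouring matches into their genomic flanks without gaps, permitting only genomic A against cDNA G and genomic C against cDNA T as differences. Distrust very short fits, since, with equal base frequencies, L bases pass this rule by chance with a probability of about 0.375^L. Enlarge modules where the fit is convincing. Consider leftover T runs as added uridines, and sequence more cells only for stretches that also escape an equally tolerant search of all contigs and raw reads.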